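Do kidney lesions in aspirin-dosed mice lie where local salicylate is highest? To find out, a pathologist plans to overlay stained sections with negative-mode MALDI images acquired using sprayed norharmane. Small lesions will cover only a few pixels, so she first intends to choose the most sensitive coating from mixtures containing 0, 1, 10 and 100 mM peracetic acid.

The jump from 1 to 10 mM skips the useful dose. Pixel signal is roughly local salicylate multiplied by a response factor, plus background, so a low factor hides weakly exposed lesions. Set that factor to one for plain matrix. For salicylate spotted on mouse kidney, it stays near one at 1 mM, reaches about 1.5 to 3 at 5 mM, and drops to half or less at 10 mM.

She should therefore compare 0 and 5 mM on equally spotted sections in replicate sprays, confirm the gain, and map the lesions at 5 mM.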